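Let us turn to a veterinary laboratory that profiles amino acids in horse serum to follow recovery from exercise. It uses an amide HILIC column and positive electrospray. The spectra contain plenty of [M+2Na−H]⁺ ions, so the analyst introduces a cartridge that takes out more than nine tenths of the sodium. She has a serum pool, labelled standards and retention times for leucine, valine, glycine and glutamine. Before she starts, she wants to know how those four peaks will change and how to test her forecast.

Most of you will say that all four shrink. But sodium does two things. It forms adducts, and it elutes as a broad band that suppresses ionization, almost completely at the apex. Write this down: adduct area is roughly proportional to recovery times ionization efficiency times adduct fraction. If efficiency rises by more than the fraction falls, the peak grows.

So she first finds the band, using the sodium formate cluster at m/z 226.95. If glycine and glutamine elute after it, she should predict larger adducts. Leucine, early and less polar, should decrease, and valine may stay put. The evidence is slim and the mechanism unproven, so she must check this in horse serum.

She precipitates 100 µL of serum with 300 µL of cold acetonitrile and passes the supernatant through a conditioned 30 mg mixed-mode strong cation exchanger, saving the flow-through. She elutes with 500 µL of methanol and then 500 µL of 1:1 methanol and water, both with 0.0125% ammonium hydroxide. Concentrated ammonium buffer would wash the sodium back out. She combines all three fractions, dries them and redissolves them in 100 µL of 90% acetonitrile.

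Now comes the important comparison. Against matched extracts that were only precipitated, she compares absolute areas, keeping adducts and protonated ions separate. Then she infuses labelled analytes after the column while injecting each extract and a solvent blank. She plots 100 times extract signal over blank signal, minus 100, against time. Negative values mean suppression, and she looks for recovery at each retention time.

Finally, adduct responses can saturate, so she runs eight spiked levels and requires at least five within 15% of nominal. She includes an extraction blank for plasticizers. And if she later adds choline, thiamine or arginine, she checks recovery, because the cartridge can retain them.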